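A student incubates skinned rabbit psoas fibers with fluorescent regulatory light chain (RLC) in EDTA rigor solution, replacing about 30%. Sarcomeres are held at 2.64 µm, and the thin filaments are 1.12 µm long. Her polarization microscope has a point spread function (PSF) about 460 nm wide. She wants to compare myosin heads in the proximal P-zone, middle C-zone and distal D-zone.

**1. Which zone should contain the highest label density, and why?**

The P-zone should. Overlap begins 2.64/2 − 1.12 = 0.20 µm from the M-line, leaving much of that zone clear of actin. Guessing even labeling, or extra exchange on strained heads, overlooks how crowding probably hinders incoming protein. Troponin C would likewise favor the I-band.

**2. How can she verify this in her fibers?**

Verification matters because laboratories have had mixed results. She should fit total intensity with two PSF-convolved models, one uniform and one with a density, ρ, for each zone, starting both at 10% nonspecific binding. The P-zones will blur together, so the sign to seek is a center brighter than the uniform model allows. Exchange at longer lengths should widen it, though that prediction is untested.

**3. What reveals whether the heads differ in conformation?**

Orientation does. From the four polarized intensities she obtains P2 = (3⟨cos²θ⟩ − 1)/2, where θ is the probe's angle to the filament. She then fits zonal values by convolution: observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ].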